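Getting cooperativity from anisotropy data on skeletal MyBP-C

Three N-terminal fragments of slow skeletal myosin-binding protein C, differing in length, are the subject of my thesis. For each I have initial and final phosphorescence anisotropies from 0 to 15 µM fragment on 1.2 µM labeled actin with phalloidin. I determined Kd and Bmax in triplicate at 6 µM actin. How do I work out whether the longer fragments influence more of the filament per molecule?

Feeding those constants straight into a fit could create a length dependence that isn't there. They are apparent values, and at lower actin one fragment may bind well below prediction while another stays on target. A twofold overestimate of occupancy roughly halves fitted cooperativity, and triplicates all inherit the error. Keep correcting for ligand depletion, but don't expect that to help here: omitting it pushes predicted binding too low, which is the other direction.

1. Most importantly, redo cosedimentation for all three fragments at 1.2 µM actin. Use the same label, phalloidin, buffer and temperature as in the cuvette. If you previously spun 50 µl, spin 250 µl to retain a measurable pellet.

2. Cover 0 to 15 µM fragment and take v, the molecules bound per protomer, solely from these spins. Superimpose your earlier predictions to find out whether any conclusions must change.

3. Turn each initial anisotropy r0 and final anisotropy r∞ into an angle using θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

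4. Fit θ(v) = θsat − (θsat − θ0)(1 − v)^n. Here θ0 belongs to actin alone, θsat is the saturating angle, and n approximates the protomers influenced by one molecule. Call the effect cooperative only if this clearly beats a straight line.

5. Tabulate n and the maximal restriction, θ0 − θsat, separately. Their product is the effect per molecule at low occupancy, but n is what answers your question about reach.

6. Look for bundles by turbidity and by FRET between separately labeled filaments, with 20 mM MgCl2 as the positive control. Loose bundles can escape FRET.

The evidence that constants fail on dilution is narrow, and no mechanism is established. Twofold is a possible error size, so don't apply it as a correction or assume your weakest binder is affected. Wherever step 2 confirms a fragment's prediction, you may use it over that range.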